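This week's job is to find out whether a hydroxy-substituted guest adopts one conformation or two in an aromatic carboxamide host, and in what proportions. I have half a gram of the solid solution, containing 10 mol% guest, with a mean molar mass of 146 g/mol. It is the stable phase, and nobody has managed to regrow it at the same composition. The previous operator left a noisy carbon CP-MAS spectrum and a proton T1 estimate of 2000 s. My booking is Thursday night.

At 1.3 × T1 per scan, fourteen hours buys me about nineteen scans. That is hopeless, so I need faster relaxation. My instinct is to keep the sample pure and handle it gently, but milling it hard with dry, paramagnetic CuCl2 could bring T1 near a second and still leave the same phase.

For 1.6 mol% in 200 mg, I need 200 × (134.45/146) × 0.016/0.984, or 3.0 mg of the anhydrous salt. I will ball-mill that for 30 minutes at 30 Hz, without liquid, and save the remaining sample.

I cannot assume such a lightly tested recipe transfers, so I want diffraction before and after. A halo, extra lines or displaced reflections would send me back to mill another portion less forcefully.

Then I will measure recovery after saturation, using log-spaced points between 0.01 and 30 s and a few very late ones for undoped grains. Thursday's delay will be 1.3 times whatever T1 I find. Even with unchanged diffraction, I will want single-crystal occupancies from untreated material before trusting the fitted proportions.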